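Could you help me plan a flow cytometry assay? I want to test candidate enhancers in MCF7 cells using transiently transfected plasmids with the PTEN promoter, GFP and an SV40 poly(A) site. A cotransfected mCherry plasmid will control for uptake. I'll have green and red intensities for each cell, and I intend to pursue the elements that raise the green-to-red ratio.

A reporter's brightness depends on its transcripts being properly ended as well as started. With the PTEN promoter in MCF7 cells, an enhancer can raise output from a weak proximal poly(A) site while SV40 output holds steady or declines. That is known for luciferase, and I'd expect it with GFP too.

Make a matching vector with the SV40 site removed and PTEN's proximal site, including about 100 bp of context, in its place. Transfect both vectors at equimolar amounts, with and without each element. At 24 hours, take the median green-to-red ratio in mCherry-positive cells and calculate the enhancer's fold change for each ending. Divide proximal by SV40. A value reproducibly above one shows that SV40 conceals an effect, without explaining how.

Is this sure to catch every working enhancer? No. The evidence covers only two enhancers, so include the known PTEN enhancer to check your setup. A brighter reporter also needn't mean more cellular PTEN.

Use both endings, and discard an element only after perturbing it in the genome and checking isoforms at rest and after 24 hours at pH 6.5.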